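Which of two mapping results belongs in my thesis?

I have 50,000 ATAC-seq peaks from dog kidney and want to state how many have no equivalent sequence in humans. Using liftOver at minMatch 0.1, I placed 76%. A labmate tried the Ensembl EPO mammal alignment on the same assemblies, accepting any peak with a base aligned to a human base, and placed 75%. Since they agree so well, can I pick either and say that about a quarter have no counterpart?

You have compared two totals without comparing the peak IDs behind them. Independently built alignments overlook different regions, so both can score about 75% while disagreeing on thousands of peaks. Join the outputs by ID and tally both, liftOver only, EPO only, and neither. Only "neither," divided by 50,000, belongs in your thesis as the non-alignable fraction. It could be well below a quarter, though only your tally can establish that for dog. Since pooling also admits false matches, verify that shared placements coincide and examine gene order around some single-source hits.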